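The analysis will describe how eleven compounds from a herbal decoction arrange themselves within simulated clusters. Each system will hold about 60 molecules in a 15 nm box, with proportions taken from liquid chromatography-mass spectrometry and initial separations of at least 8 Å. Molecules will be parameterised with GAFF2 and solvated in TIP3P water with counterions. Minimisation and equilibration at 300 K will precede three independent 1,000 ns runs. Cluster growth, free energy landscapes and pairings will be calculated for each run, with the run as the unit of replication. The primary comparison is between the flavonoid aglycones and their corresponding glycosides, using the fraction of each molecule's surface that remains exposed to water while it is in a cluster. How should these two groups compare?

Sixty molecules in a 15 nm box is roughly 30 mM in total, well above the likely concentration of these compounds in a decoction. This will speed up encounters and favour larger clusters, so growth times and sizes will describe the simulated conditions. To overturn the primary comparison, however, crowding would have to change which group prefers the interior. Both groups share the same box, solutes occupy only about 1–2% of its volume, and exposure is scored only for molecules already in a cluster. Ample water remains around each cluster, so burial should be governed by molecular structure, and concentration is unlikely to reverse the ranking.

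The aglycones should have the lower exposed fraction. Their flat, relatively hydrophobic rings will stack and pack into the interior. The glycosides can stack through the same rings, but their bulky, hydroxyl-rich sugars will tend to face outward and stay hydrated. Higher exposure for each glycoside than for its aglycone, consistent across the three runs, will be read as an aglycone-rich core with a glycoside-rich surface.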